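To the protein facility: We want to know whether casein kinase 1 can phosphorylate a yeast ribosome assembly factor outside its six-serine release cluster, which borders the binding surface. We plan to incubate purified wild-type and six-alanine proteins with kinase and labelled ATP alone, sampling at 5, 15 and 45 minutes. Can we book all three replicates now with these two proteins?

Relying on one completely substituted variant gave me pause, because extra changes sometimes lift an obstruction. A receptor displayed on yeast can fare better with an additional hydrophobic stretch removed, probably because less gets trapped inside. Likewise, replacing a whole serine cluster can hide the release defect of a partial replacement, probably by letting the factor drop off its particle without phosphate.

That misleads only when you judge phosphorylation through release or its consequences. Your tubes contain no particles, and you measure phosphate directly. The mutant may well bind ribosomes loosely, but any label it acquires must still lie outside those six positions.

Please book all three replicates, with the usual no-kinase and kinase-only lanes. The full alanine mutant is the right substrate for this question, and you need no subset mutants.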